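Does everything that travels with a protein belong to it? Purified photosystems carry loose carotenoid alongside their built-in pigments, and an absorption spectrum registers both. Unequal carryover can therefore make a mutant seem to have altered pigments. Any measurement blind to attachment risks counting companions as components.

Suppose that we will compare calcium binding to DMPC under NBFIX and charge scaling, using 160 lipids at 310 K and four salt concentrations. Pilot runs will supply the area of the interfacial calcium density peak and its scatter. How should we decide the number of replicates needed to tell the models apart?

Peak area records presence in a zone, so it gathers the unattached with the attached. Lipid-coordinated calcium is our built-in pigment, and hydrated calcium at the same depth is our carryover. Here the surplus conceals a difference, because NBFIX happens to reduce contact with phosphatidylcholine sharply while leaving the profile similar. The pilot would suggest a tiny effect, and we would budget many replicates to measure the wrong quantity precisely.

Base the calculation on direct contacts. Pigments need repurifying, but ions can simply be sorted by distance. Count those within 0.325 nm of any phosphate or carbonyl oxygen, once each, and divide the frame average by 160. For membranes with phosphatidylserine, add carboxylate oxygens and allow for either model binding more. Plot the counts against measured bulk concentration, and choose the replicate number from the gap between these curves and their run-to-run scatter.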